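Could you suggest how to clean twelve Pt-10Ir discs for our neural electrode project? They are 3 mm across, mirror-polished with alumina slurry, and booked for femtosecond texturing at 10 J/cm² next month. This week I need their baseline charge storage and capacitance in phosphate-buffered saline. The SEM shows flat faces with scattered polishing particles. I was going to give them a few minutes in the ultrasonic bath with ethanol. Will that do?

Go ahead and sonicate them. Hold the discs so that their faces cannot rub against the beaker or each other, run them for a few minutes in ethanol, and repeat in fresh deionized water. Rinse, dry, and check in the SEM that the alumina has gone.

Sonication becomes a concern once this alloy carries fragile laser-made structures. After texturing near 10 J/cm², a minute in ethanol can snap off pieces as large as 5–10 µm and lower both quantities you want to measure. That is when a CO₂-snow jet is preferable. Your discs are still polished, so they have no such structures to lose.

For the baseline, cycle each disc in saline from −0.6 to 0.8 V against Ag/AgCl at 50 mV/s until successive traces overlap. Integrate the absolute current over time for one cycle and divide by the exposed geometric area. Obtain capacitance from a Randles fit to the impedance spectrum, and divide by the same area. You will only need to revisit the cleaning after next month's laser session.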